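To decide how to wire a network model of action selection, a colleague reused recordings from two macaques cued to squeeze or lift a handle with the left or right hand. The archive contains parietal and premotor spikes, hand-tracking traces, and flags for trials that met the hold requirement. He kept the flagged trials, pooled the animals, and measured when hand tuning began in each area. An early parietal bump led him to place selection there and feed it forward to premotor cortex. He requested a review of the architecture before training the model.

The wiring depends on what that bump represents. Meeting a hold requirement does not prevent a monkey from faintly stirring the cued hand. Parietal cortex receives sensory feedback from the hand, so his proposed selection stage could be reporting a movement already made. Pooling lets one animal's habit set the apparent onset for both.

I would postpone training until he has tried to recover the instruction from the tracking data. He should zero each hand's continuous measures before the cue, as zeroing during it can mask the earliest motion. For each monkey's accepted trials, he should run cross-validated linear discriminant analysis over cue and delay, with shuffled hand labels as the comparison. The same test on squeeze versus lift will reveal whether the model's other input is implicated. Viewing both hands individually against neural onset times will expose any one-sided twitch.

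He should then recompute the latencies per animal. A parietal lead in a monkey with uninformative motion keeps his architecture plausible. A lead confined to a monkey with predictive motion is possibly movement-related and cannot justify the wiring. If both have predictive motion, or the traces are unusable, the archive leaves the question open.

Should the monkeys differ, he can build training targets from their common activity. Area by area, he should separate task factors using demixed principal component analysis on each monkey and on the pool, cross-validating regularization and extracting roughly 30 components to cover most variance. With time courses concatenated across conditions, he keeps pooled components whose unsigned correlation with some component in each monkey is at least 0.6. Each target is FDX, the animal's centered rates X passed through its retained decoder weights D and encoder weights F. He should recheck tuning and latencies at several nearby cutoffs, and record the excluded components, their variance, and which monkey supplied them.

Those targets agree partly by construction, losing real idiosyncrasies and retaining common artifacts. Two animals offer only weak, correlational evidence about the bump's cause, and tracking cannot replace electromyography for detecting isometric effort.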